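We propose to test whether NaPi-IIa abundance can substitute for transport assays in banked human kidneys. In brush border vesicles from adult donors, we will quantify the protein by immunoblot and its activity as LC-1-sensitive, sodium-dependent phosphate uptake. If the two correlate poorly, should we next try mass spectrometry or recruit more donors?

Review. Both fallbacks trust an activity defined by one inhibitor. Such a measure absorbs any neighbouring activity that the inhibitor also suppresses. In amyloid work, a blocker of cluster formation on fibrils can also inactivate clusters formed elsewhere, giving them the wrong origin.

Your blot measures one protein, whereas LC-1 inhibits three: NaPi-IIa, NaPi-IIb and NaPi-IIc. The last two inflate NaPi-IIa's apparent share by roughly 20–40 percentage points in human vesicles. Their variation among donors could make you discard a good marker.

Change the activity assay first, preferably from the outset. Titrate the selective inhibitor BAY-767 up to 100 µM, and run it beside vehicle and LC-1 in NaCl and KCl. Use the gap between the drugs for NaPi-IIb/c and the LC-1-resistant part for non-SLC34 transport, and correlate your blots only with the uptake that BAY-767 removes.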